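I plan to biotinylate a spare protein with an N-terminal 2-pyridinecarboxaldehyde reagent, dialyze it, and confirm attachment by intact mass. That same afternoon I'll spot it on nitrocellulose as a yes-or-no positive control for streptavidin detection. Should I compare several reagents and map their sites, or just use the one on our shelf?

Whenever a reactive chemical is trusted to hit one target, its other products can get counted as the intended one. A soot-measuring laser, for instance, probably chars organic smoke and then reports that as soot too. Your reagent can likewise leave persistent labels away from the N-terminus, and intact mass would then overstate terminal labeling.

But this only produces a wrong answer when the conclusion depends on position. You are asking whether your detection reagents light up a spot containing biotin. Biotin on a side chain is still biotin, and a signal from it is a true positive. Use the reagent on your shelf, confirm attachment as planned, and spot the protein.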